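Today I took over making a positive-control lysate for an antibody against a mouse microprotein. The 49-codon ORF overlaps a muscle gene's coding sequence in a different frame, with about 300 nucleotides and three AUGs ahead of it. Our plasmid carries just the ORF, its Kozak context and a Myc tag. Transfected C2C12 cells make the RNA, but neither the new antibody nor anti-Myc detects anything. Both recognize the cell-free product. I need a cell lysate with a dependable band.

Since both antibodies can see the product, I should question the construct. Dropping three upstream AUGs looks helpful, but a Kozak context does not guarantee initiation. Ribosomes may be scanning through, and the discarded sequence may have helped more than its AUGs hurt. Putting it back is my priority.

1. I will identify the transcript used in these cells and compare three inserts: the present one, one with the full native leader, and one with that leader's three AUGs mutated. The last is my leading candidate for a strong control, because those AUGs can still repress. The intact one would suit regulatory work.

2. I will transfect the plasmids into C2C12 cells and measure both protein and mRNA. I cannot substitute a quicker system, since a gain with DNA can fade with RNA delivery and invert in extracts. The cell-free product will serve as my size marker.

3. To look for bypass, I will tag the product of a downstream, out-of-frame AUG. If it rises as the microprotein falls, with RNA roughly constant, skipping is likely. All compared constructs need identical 3′ sequences, because a downstream extension can itself change expression.

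4. I will check whether expression survives removal of the upstream AUGs. If so, it does not require reinitiation, whatever the natural transcript does.

5. If the leader helps, I will try an unrelated AUG-free leader of equal length and GC content, followed by progressive 5′ deletions of the native one. That separates sequence from length. I must track yield itself, as reduced skipping need not restore it.

6. Before freezing lysate, I will mutate the microprotein's start and confirm that the band disappears with both antibodies.

The evidence behind this plan is thin, its mechanism is unknown, and it may not extend to mouse genes. Plenty of small ORFs need no such help. Still, I will not call this one unstable without trying its own leader.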